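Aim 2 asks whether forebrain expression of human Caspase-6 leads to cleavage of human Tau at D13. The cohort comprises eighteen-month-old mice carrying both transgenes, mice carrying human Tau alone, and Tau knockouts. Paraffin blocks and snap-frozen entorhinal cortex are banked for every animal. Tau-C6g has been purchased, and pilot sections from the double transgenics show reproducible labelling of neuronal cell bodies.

The primary readout will be a denaturing western blot. Tau-C6g stains paraffin brain sections that lack its epitope, so histology will be reported only as immunoreactivity that does not establish cleavage.

Every gel will carry intact recombinant human Tau and a cleaved standard, prepared from about 200 ng of Tau and 330 ng of active Caspase-6 at 37°C for one and four hours. A brain control will consist of 100 µg of heat-cleared, acetone-precipitated lysate containing human Tau, digested likewise. Samples will be loaded at about 20 µg. Tau-C6g will be titrated to distinguish cleaved from intact standard and detected with a light-chain-specific secondary. Parallel blots will check the digests for loss of Tau12 signal with retention of total Tau.

A sample will be classed as positive if it has a Tau-sized band absent from knockout brain and intact standard. Attribution to Caspase-6 will additionally require an increase over Tau-only animals.

Samples without a band will be classed as inconclusive. Tau-C6g can recognize the recombinant product yet miss brain-derived cleaved Tau, and its sensitivity in vivo is not established.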